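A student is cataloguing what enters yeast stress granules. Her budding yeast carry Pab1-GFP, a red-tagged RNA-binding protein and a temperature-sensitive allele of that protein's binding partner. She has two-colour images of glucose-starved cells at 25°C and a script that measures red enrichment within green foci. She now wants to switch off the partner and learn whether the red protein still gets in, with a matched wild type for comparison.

Limit the shift to about 10 minutes in glucose medium prewarmed to 37°C. The reason follows from what the script measures.

Enrichment is defined only where a granule exists. Warming disables the partner, but an hour at 37°C can also inhibit granule formation in normal cells. A long shift therefore removes the objects being measured, and those remaining may be unrepresentative. A diffuse red signal would then say little about recruitment.

It follows that the hold must spare wild-type assembly. Evidence for the timing is narrow and concerns Pab1 foci, so she should test 0, 10, 20, 30 and 60 minutes, each followed by 10 minutes with or without glucose at the same temperature. A usable hold keeps the starved-minus-fed percentage of cells with foci close to the unshifted figure. She can then compare enrichment in both strains at both temperatures.

If granules are too few, she should reduce heating, since extra starvation may let them resolve. If recruitment persists, she can try an hour at 33°C, and must establish that the partner is inactive before calling it dispensable.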